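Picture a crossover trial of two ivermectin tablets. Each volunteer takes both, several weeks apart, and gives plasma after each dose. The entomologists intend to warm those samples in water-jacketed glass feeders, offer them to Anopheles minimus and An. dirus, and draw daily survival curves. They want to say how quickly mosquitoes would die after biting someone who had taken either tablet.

Now, a crossover takes care of differences between people. It does nothing about the fact that a biting mosquito drinks whole blood. Hold the drug concentration constant, serve plasma instead, and you kill more minimus but fewer dirus. Nobody knows why, and you cannot reason out the direction from protein binding. Meanwhile, your drug-free cages look perfectly normal.

So put fresh blood in those feeders. If you must store samples, freeze the plasma, because these mosquitoes mostly reject thawed whole blood. On feeding day, combine 55 parts plasma with 45 parts fresh, compatible red cells. The meal then has 0.55 times the plasma concentration. This substitute still needs validating, so run it beside fresh blood in both species at equal concentrations that kill only some.

Watch the sugar, too. Give multivitamins for two days after emergence, then plain 10% sucrose. Leave the vitamins on, and dirus becomes harder to kill. Withdraw them early, and you avoid most of that shift while apparently losing fewer controls. That benefit is tentative, so keep an unsupplemented cage for comparison.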